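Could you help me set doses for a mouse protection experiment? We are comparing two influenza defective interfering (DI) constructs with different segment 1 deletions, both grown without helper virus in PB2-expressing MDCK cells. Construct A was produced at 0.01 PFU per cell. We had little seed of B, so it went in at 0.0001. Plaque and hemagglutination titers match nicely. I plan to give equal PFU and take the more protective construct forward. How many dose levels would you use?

Hold off on dosing, because equal PFU may handicap B. Your cells provide PB2, so particles without the DI segment should still grow, form plaques and agglutinate, although they cannot interfere. Very dilute inoculation probably lets them accumulate, and suppression can be over tenfold weaker at a normal titer. You could discard the better construct.

1. Produce both constructs at 0.1, 0.01, 0.001 and 0.0001 PFU per cell, harvesting each at its plaque titer peak.
2. Run replicate RT-qPCR on released particles, using a primer across each deletion junction. Divide DI copies by the mean of segments 5 and 8. A falling ratio with agreeing references suggests segment loss.
3. Check every segment for new deletions by RT-PCR.
4. Measure interference in ordinary MDCK cells at a challenge multiplicity of 0.01, counting output plaques on ordinary cells too.
5. Choose each construct's batch on interference, supported by DI RNA and titer, and then design your dose series.

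The evidence comes from one construct, so your screen must decide. Keep the mouse comparison, since MDCK assays with trypsin largely miss interferon-mediated protection.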